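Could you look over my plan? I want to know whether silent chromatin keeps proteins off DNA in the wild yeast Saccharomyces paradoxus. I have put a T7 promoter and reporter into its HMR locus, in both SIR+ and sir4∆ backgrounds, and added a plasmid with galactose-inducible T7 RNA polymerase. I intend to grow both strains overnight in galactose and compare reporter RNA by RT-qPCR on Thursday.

Change the overnight medium to 2% raffinose. Silent chromatin initially blocks T7 polymerase but leaks under prolonged exposure, so galactose-grown cells can make protection of a hundredfold or more look merely two- or threefold.

Dilute, regrow to OD600 0.7, save an uninduced sample, and add galactose to 2%. Collect at 0.5, 1, 2, 4 and 8 hours, dividing control-normalized sir4∆ signal by its SIR+ counterpart each time. Two hours is the likely comparison point, but that timing comes from S. cerevisiae. Check that your mutant is then strongly induced while SIR+ remains near baseline.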